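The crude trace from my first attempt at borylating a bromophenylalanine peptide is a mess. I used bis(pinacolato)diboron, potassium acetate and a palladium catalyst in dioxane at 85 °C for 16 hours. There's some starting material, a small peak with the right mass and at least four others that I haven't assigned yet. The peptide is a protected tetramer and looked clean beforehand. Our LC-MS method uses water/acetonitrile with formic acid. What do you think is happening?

My best bet is that the reaction worked better than it looks. Aryl pinacol boronates hydrolyse in acidic water/acetonitrile, so one of your unknowns is probably the boronic acid, an earlier peak 82 Da below the product. It may also show water loss in the MS.

Next, look for the debrominated peptide (126 Da below the product), the phenol (110 below) and the biaryl dimer (twice the debrominated mass, minus 2). Water and prolonged heating favour the first, oxygen the second, and oxygen or too little diboron the third. If you have Fmoc, check for its loss too (222 Da), and remember that some peaks may be ligand or its oxide.

The quickest test is a crude proton NMR in DMSO-d6. Aromatic doublets near 7.6 and 7.3 ppm would support a para boronate, while the pinacol methyls can mislead because of leftover diboron.

For the repeat, use 5 to 10 mol% Pd(dppf)Cl2, 3 equivalents of diboron and 3 to 4 of oven-dried potassium acetate in dry, degassed dioxane at 80 °C. Sample from 2 hours, diluting in dry acetonitrile just before injection. If it stalls, switch to DMSO or XPhos Pd G2.

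Both ester and acid undergo Suzuki coupling, so if that's next, filter through Celite and skip the silica. Failing that, build the peptide from protected boronophenylalanine.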